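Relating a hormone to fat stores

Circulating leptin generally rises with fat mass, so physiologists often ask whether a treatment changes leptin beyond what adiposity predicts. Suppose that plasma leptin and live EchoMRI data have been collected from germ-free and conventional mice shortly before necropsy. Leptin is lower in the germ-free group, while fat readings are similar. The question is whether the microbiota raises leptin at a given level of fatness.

The answer depends chiefly on the fat measurement. EchoMRI can assign a variable part of the bulky germ-free caecum to fat, sometimes accounting for approaching half the reading. A lean mouse with appropriately low leptin then resembles a fatter mouse with too little, and the regression suggests a hormonal effect that need not exist.

Expressing fat relative to caecum-free weight retains the faulty numerator. Repeating the scan after excision is also unsound, because the procedure can inflate conventional values.

Obtain adiposity at necropsy instead. One operator records body mass and removes and weighs the full caecum. A second, who sees neither that organ nor the group labels, dissects interscapular brown, inguinal white and visceral white fat along standard boundaries. Compare each depot in grams, then fit

leptin = intercept + group effect + slope × summed depot mass.

The group term now estimates the leptin difference at equal depot mass, an index of total fatness. As evidence for the interference comes only from young chow-fed males, inspect scanned fat against depot mass in your own groups. With scans alone, leave the leptin question open.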